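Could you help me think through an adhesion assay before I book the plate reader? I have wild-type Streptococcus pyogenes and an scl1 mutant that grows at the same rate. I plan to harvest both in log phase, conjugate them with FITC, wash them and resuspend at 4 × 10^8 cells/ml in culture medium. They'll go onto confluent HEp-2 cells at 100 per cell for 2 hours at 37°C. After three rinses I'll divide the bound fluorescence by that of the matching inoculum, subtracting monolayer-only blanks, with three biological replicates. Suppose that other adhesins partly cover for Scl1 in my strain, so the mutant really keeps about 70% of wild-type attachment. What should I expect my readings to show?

If I imagine getting the wrong ratio despite clean blanks and bright inocula, the step I would go back to is labelling. Dividing by the inoculum corrects for differences in brightness, but it cannot tell me whether FITC has changed adhesion. FITC reacts with surface amines, so it could modify Scl1 or the adhesins covering for it.

How much damage would that take? To erase the difference, labelling would have to disable most of the Scl1 contribution. To exaggerate it substantially, it would have to preferentially disable the other adhesins. Ordinary labelling modifies only a fraction of the available lysines, and both strains get the same treatment, so a general loss of stickiness largely cancels. I think a large selective effect is unlikely. A single comparison of labelled and unlabelled bacteria by plate counts would be enough reassurance.

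I also wonder about the two hours at 37°C, during which bacteria can divide and some can enter cells, where acidity dims fluorescein. Division shares out existing dye without making more, and the strains grow equally, so it should have little effect on their ratio. Internalised bacteria will probably be a minority of those attached, too few to hide a 30% difference.

I would therefore expect the mutant's normalised signal to be about 70% of wild type. For illustration, if wild type retains 10% of its inoculum fluorescence, the mutant should retain about 7%, although the absolute percentages depend on your strain and rinsing. I would subtract the appropriate blank before dividing, and read the inocula in the same buffer and volume at the same gain. The gap is modest, so three replicates may show it with a fairly wide interval, but the assay should report the partial defect faithfully. I would book the reader.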